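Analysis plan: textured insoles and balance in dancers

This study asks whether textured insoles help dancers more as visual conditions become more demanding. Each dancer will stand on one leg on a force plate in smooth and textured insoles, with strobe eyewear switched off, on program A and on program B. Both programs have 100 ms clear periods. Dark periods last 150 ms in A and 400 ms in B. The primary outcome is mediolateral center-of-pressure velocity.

These recordings come from eyewear that blocks more vision by stretching each cycle, which also slows the flicker. Occlusion equals dark time divided by cycle time, and frequency is the reciprocal of cycle time in seconds. Program A therefore gives 60% at 4 Hz, and B gives 80% at 2 Hz. Because B need not be harder, equal insole benefits would not show that benefit is independent of difficulty.

We will enter program as an unordered factor and counterbalance all conditions. For each insole, change will be calculated as 100 × (program − off) / off. The insole-by-program interaction will be tested two-sided before any pooling, with raw velocities, order effects and failed trials reported alongside it.

Healthy adults on firm ground generally reach a sway plateau by about 50% occlusion, but trained dancers may differ. A pilot in smooth insoles will therefore compare both programs with eyes-open and eyes-closed stance. We will interpret the results in terms of increasing demand only if the programs measurably differ in difficulty.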